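Why would a potent treatment barely move a measurement? A nitric oxide donor shifts the voltage of isolated snail neurons, yet does almost nothing to them in intact ganglia. The tissue makes its own nitric oxide, probably enough to saturate the response, and blocking that production lets the donor work again.

My other reading concerned mutant mouse marrow given a gene to restore DNA methylation. Cells retaining some DNMT3A enzyme partly recover even with an empty vector, probably because culture keeps that enzyme abundant. In each case, the supposedly untreated sample is treating itself.

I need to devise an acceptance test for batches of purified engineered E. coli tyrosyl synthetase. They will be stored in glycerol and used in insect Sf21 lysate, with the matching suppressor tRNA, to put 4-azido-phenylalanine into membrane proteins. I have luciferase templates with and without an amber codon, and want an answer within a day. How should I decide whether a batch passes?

The test material already carries enzymes of the class being tested. Where resident and added activities overlap, the total flatters the addition, while the increment can understate its ability. Insect synthetases could be my equivalent of the ganglion's nitric oxide. Judged by light output, a bad batch might pass, and against a saturated background a good one might look idle. I can't silence the internal source as in the snail, since translation needs it, so I'll borrow the marrow's matched control.

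Tobacco BY-2 lysate gives suppression with this analogue and tRNA without added synthetase, probably through host charging, so analogue-dependent signal alone proves nothing about a batch. Whether Sf21 does so needs measuring. I'll run complete, analogue-free and synthetase-free reactions, plus a template-free blank and the amber-free reference. A batch passes if it reproducibly beats the synthetase-free reaction. If both approach the reference, I'll lower the analogue and retest.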